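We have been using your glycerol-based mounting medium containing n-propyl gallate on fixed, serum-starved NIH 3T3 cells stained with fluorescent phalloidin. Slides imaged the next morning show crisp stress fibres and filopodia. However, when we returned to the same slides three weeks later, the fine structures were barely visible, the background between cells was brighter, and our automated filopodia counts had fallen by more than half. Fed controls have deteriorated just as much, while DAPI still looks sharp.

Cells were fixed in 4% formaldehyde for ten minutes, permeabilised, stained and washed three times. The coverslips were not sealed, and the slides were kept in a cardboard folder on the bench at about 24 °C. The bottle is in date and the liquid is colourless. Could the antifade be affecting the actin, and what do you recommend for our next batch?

The antifade is unlikely to be harming the actin. Most likely, the phalloidin has dissociated during storage. It binds non-covalently and diffuses into liquid glycerol mountants at room temperature, which explains the lost detail and brighter background while DAPI stays sharp. Unsealed edges also admit moisture and oxygen, encouraging fading.

For your next batch, we recommend the following:

- Keep your fixation and staining as they are, and drain excess buffer before mounting.
- Seal the edges with nail varnish or coverslip sealant, and store slides flat and dark at 4 °C.
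- Image within one or two days, using the same interval and settings for every group.
- If slides must wait weeks, try a hard-setting mountant, checking that curing doesn't distort filopodia. Alternatively, store fixed cells in PBS with 0.02% sodium azide at 4 °C and stain just before imaging.

To confirm the cause, soak one old coverslip off in PBS, wash it and restain with phalloidin for 30 to 60 minutes. If the detail returns, the actin is intact and the other slides may be recoverable. If not, prepare fresh cells.

Please use your next-morning images for quantification, as the three-week counts reflect loss of stain.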